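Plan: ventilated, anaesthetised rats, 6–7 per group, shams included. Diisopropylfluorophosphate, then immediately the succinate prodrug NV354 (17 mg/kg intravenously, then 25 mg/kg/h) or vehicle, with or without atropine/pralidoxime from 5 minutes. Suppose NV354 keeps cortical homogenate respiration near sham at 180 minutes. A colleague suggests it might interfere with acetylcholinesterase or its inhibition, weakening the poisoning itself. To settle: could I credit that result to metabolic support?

The comparison assumes that NV354 and vehicle animals receive the same cholinergic insult. Because dosing immediately follows exposure, protection of acetylcholinesterase would not cancel between groups. To explain near-sham respiration, however, it would have to spare or restore a substantial share of the enzyme. Diisopropylfluorophosphate acts rapidly and covalently and is given first. NV354 is a neutral succinate ester and thioester, lacking an oxime or an evident high-affinity cholinesterase-binding group. Weak, reversible competition would offer little lasting protection, and its released thiol is a poor reactivator or scavenger. Appreciable weakening of the poisoning is therefore unlikely. Persistence of the benefit on top of atropine and pralidoxime would further support a separate action.

Another difference is that only treated tissue could carry prodrug or succinate into the respirometer. The total dose is about 92 mg/kg, roughly 0.4 mmol/kg. Even ignoring metabolism, dilution of tissue several hundredfold leaves around a micromolar, against the millimolar substrates normally supplied. Carryover is too small to manufacture a rescue, so the measurement reflects retained respiratory capacity. Anaesthesia and ventilation are shared across groups, and ventilation largely removes differences in breathing as an explanation.

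The result could reasonably be credited to metabolic support, stated as preservation of cortical mitochondrial respiration relative to the matching poisoned vehicle group. It would not establish whether the support acted directly in cortex or partly through better circulation. Similar cholinesterase inhibition in stored cortex from both groups would answer the colleague directly, and is the expected finding.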